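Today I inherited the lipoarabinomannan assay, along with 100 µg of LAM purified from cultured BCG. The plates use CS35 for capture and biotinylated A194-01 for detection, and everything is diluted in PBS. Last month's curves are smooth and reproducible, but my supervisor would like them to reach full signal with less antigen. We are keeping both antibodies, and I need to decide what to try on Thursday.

My instinct is to preserve the lipid for multivalent binding, but intact LAM also retains succinate esters that probably conceal many arabinan tips. I will strip the esters from one portion with 0.25 N NaOH, starting with two hours at 37 °C, then neutralize and desalt. I expect saturation at around 8- to 10-fold lower concentration. Losing the anchor would matter if I were coating LAM onto polystyrene, but here CS35 holds it. Since the evidence is narrow, I will run a mock-treated portion alongside, matched by recovered carbohydrate, and compare EC50 values.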